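Guanidine's job in yeast genetics is to switch off Hsp104, a protein that breaks up aggregates. On cool plates, however, the standard dose can also halt growth, possibly by interfering with sterol production, so Hsp104 can look indispensable.

Neuroscientists use S0859 to stop bicarbonate transport, but it can also shut down receptors for the inhibitory messenger GABA. Altered circuit activity may then be attributed to transport. In each case, a broad readout merges an unintended action with the intended one.

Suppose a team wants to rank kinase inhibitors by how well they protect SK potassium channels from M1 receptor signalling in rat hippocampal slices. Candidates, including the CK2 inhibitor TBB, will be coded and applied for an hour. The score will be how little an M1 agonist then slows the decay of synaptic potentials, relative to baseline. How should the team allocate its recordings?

Like growth or circuit activity, decay has many inputs. A compound that lengthens it beforehand could leave little to measure and top the ranking without protecting anything. Replication would only reinforce the error.

CK2 inhibitors can slow decay even with SK blocked. Relative scores conceal this, so TBB may look fully protective while the agonist still halves SK current. Because laboratories report mixed results, the first recordings should check whether TBB slows decay in apamin, an SK blocker.

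Most of the remainder should measure SK current under voltage clamp, at baseline, in agonist and in 100 nM apamin. The team should base sample sizes on that measurement's variability, and rank compounds by the apamin-sensitive fraction preserved, compared with vehicle.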